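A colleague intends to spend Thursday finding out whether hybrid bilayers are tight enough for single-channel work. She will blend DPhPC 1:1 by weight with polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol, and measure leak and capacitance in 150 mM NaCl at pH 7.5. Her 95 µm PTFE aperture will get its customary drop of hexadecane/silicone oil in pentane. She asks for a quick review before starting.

The oil needs changing, or she could reject a perfectly usable polymer. Although the mixture seals pure DPhPC, this blend leaks with it. She should take a clean film, apply one drop of 4% v/v hexadecane in pentane without silicone, and wait two minutes before forming the bilayer. Whether the mixture fails through its silicone or its lower hexadecane content is unresolved, but the replacement works regardless. Her measurements can stay, with a target below 0.1 nS and capacitance excluding an oil plug. Approve the plan with that substitution.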